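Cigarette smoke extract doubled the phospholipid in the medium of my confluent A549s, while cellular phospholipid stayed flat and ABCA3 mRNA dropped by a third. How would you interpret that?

My first reading would be membrane shed from injured or dying cells, and I wouldn't call it surfactant secretion yet. Smoke extract readily causes blebbing, detachment and vesicle release, all of which put phospholipid into the medium.

The flat cellular value doesn't argue against that. The medium usually holds only a few percent of the total, so going from 2% to 4% would disappear within the error of the cell measurement. The ABCA3 drop fits general stress and, if anything, points away from increased surfactant export, although a one-third change in mRNA may not alter the protein. Check it against two stable reference genes.

The next most likely explanation is extracellular vesicle release from stressed but living cells. True lamellar body exocytosis or reduced reuptake comes after that, especially as ordinary A549 cultures make little surfactant. Run extract in cell-free medium as well, because its colour and oxidants can interfere with peroxide-based lipid kits.

I'd repeat with your current dose, a half and a quarter in serum-free medium, sampling at about 3 and 24 hours. Measure LDH release and dye exclusion, adding extract to a lysed-cell control because smoke can inhibit LDH. Spin the medium at 300 g for 5 minutes, 2,000 g for 10 minutes and 10,000 g for 30 minutes, then assay the pellets and final supernatant. Extra lipid that pellets at low speed and tracks cell death is debris. If it comes down later or stays suspended while viability holds, vesicles or secretion are more likely.

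Composition helps separate those two, since their sedimentation overlaps. Surfactant should be enriched in dipalmitoyl phosphatidylcholine relative to the cells, whereas shed membrane carries more sphingomyelin and phosphatidylserine. An early, surfactant-like rise at a non-toxic dose would change my mind, and would be worth confirming in primary or iPSC-derived type II cells.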